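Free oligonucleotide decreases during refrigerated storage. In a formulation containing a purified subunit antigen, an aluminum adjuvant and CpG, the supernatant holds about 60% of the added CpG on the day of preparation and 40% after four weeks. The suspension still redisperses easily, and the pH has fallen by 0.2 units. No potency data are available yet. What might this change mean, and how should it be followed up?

The likeliest explanation is continued slow adsorption, taking apparent binding from 40% to 60%. That is not necessarily harmful, but fresh and aged doses may not be equivalent. The possibilities, in order, are:

1. The formulation is still equilibrating. A longer mixing step or a defined hold before use should make it consistent.
2. The pH drop or gel aging is increasing binding. Lower pH makes the surface more positive, although 0.2 units may explain only part of the change. Better buffering, such as 10 to 20 mM histidine near pH 6.5, would help.
3. CpG is precipitating or sticking to the container, which calls for a change of excipient or vial. Degradation matters mainly if the assay measures intact oligo, since fragments still absorb at 260 nm.

Start with a mass balance. Desorb the pellet with concentrated phosphate or dissolve it with citrate, verifying recovery on fresh material, and assay both fractions. Full recovery, with no loss in an aluminum-free control, supports adsorption. Adjusting a fresh sample down 0.2 units tests the pH contribution.

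Then follow a new batch at days 0, 1, 7, 14, 28 and 56, measuring pH, particle size, free CpG and free antigen, since CpG can displace protein. Compare fresh and aged material for antigen integrity and immunogenicity. Until then, use doses of a consistent age.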